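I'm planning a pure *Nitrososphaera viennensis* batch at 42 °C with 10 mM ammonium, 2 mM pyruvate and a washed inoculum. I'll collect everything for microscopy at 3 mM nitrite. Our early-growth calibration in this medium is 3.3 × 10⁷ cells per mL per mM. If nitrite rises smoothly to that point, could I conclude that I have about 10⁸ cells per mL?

Carried-over nitrite is the usual worry, but washing the inoculum deals with that. More interesting is your use of activity to stand for production in a fuel-rich medium, since a lesser ingredient can give out and separate the two. Stretched muscle in simple buffer shows growth signalling without detectably greater protein synthesis, possibly for lack of nutrients.

Such a shortage needs enough demand to develop. Here pyruvate is gradually consumed scavenging peroxide, which is probably why cells in your medium can plateau near 6 mM nitrite while oxidation carries on. Oxidizing all the ammonium would call for 5 mM pyruvate.

You are stopping at 3 mM nitrite, well within the range where cells track it, and your pyruvate exceeds half the ammonium you will have oxidized. So yes, apply your calibration, report an estimated 10⁸ cells per mL, and harvest as planned.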